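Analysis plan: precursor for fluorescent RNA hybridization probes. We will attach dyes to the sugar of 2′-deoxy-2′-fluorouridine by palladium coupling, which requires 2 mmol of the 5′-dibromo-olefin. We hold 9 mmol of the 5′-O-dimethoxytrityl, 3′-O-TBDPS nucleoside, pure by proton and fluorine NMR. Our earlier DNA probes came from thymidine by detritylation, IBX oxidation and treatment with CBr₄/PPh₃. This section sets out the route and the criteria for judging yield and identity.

The route will include N3 benzoylation before detritylation. Without it, the thymidine conditions can turn this uridine mostly into polar material that neither heat nor time converts. The uracil may react with the 5′-aldehyde, although that explanation is unproven.

The tritylated stock will receive benzoyl chloride (1.5 equivalents) and diisopropylethylamine (1.8 equivalents) in pyridine for 3–4 hours at room temperature. After workup, we will detritylate for one hour with 3% trichloroacetic acid and triethylsilane (3 equivalents) in dichloromethane. The purified alcohol will advance only if NMR shows no imide NH and a benzoyl carbonyl near 168–170 ppm.

Oxidation will use IBX (2.5 equivalents) in acetonitrile for two hours in a shielded 85 °C bath. The filtered, dried aldehyde will be added to CBr₄ (2 equivalents) and PPh₃ (4 equivalents), premixed in dichloromethane at 0 °C, and stirred for two hours at room temperature.

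Acceptance requires a vinyl doublet near 6.25 ppm in CDCl₃ and a 1:2:1 dibromide mass pattern. We expect roughly a third overall, or 3 mmol, leaving room for a pilot.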